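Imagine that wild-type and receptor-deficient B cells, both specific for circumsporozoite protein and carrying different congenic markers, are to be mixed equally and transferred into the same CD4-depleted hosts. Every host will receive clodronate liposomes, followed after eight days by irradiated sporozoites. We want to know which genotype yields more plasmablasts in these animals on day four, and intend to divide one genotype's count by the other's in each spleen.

Let K and W be the deficient and wild-type plasmablast counts from one spleen, and let T be its total number of B cells.

T matters when treated mice are compared with untreated ones. In CD4-depleted hosts on this schedule, clodronate can lower T substantially, so a low donor count may exaggerate a priming defect. That outcome differs from lab to lab, and anyone making such a comparison should measure T and, if it falls, express counts relative to it.

Here, though, both genotypes occupy one spleen. Their normalized values would be 100K/T and 100W/T, and so their ratio is:

(100K/T) ÷ (100W/T) = K/W.

T cancels, whatever its size and whatever made it change. Counts of 1,500 and 6,000 would give 0.25 among ten million B cells or among forty million.

The intended analysis is therefore correct. Calculate K/W from the raw counts in each mouse, divide by the measured input ratio, and test whether the mean logarithm differs from zero.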